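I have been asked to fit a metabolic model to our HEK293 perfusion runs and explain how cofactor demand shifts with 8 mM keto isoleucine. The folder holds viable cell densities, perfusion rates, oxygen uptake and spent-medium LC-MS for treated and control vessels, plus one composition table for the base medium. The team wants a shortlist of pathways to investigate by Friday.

My shortlist will depend on the uptake rates I give the model, and those depend on what actually entered each vessel. One composition table cannot tell me that. Keto isoleucine can strip riboflavin from fresh medium, possibly around half at such doses. The model would read that as extra flavin demand, when the cells might really have been undersupplied. I expect thiamine to hold steady despite its adducts.

I cannot apply a stock correction, because the magnitude is only roughly known and the rate is unknown. I will have both media remade and their riboflavin quantified against a labeled standard, first fresh and then after cell-free holds that mimic the runs.

For each vessel I will compute q = [D × (Cin − Cout) − L]/Xv. Here D is perfusion rate, Cin and Cout are its inlet and outlet concentrations, L is chemical loss in the vessel per volume per time, and Xv is viable cell density.

If the feeds differ, any respiratory pathway on my list stays provisional until we repeat the treatment with riboflavin restored.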